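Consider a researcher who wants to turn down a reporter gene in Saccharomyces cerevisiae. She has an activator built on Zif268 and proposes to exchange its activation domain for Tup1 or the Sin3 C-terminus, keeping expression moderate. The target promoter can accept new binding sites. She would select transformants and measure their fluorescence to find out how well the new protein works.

What would a hasty design get wrong? It would assume that a binding domain tolerated in an activator is safe in a repressor. Either proposed fusion can cripple growth, even at moderate expression.

Must she abandon those repression domains? No. Both allow normal colony growth when attached to TetR, so the part to replace is Zif268.

What should she build? Tup1 represses more completely than the Sin3 fragment, so she should make TetR–Tup1, add tet operators to the target promoter, and confirm repression in individual cells against empty vector.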